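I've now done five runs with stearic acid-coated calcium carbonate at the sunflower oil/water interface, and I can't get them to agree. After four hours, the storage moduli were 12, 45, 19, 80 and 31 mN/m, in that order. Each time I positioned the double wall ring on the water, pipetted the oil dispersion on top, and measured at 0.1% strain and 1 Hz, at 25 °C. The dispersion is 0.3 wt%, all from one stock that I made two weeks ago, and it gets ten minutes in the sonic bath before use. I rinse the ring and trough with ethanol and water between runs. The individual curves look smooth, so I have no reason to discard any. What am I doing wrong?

Most likely you're delivering a different amount of aggregated solid to the interface each time. Calcium carbonate is about three times as dense as the oil, and a sonic bath redisperses it poorly in something so viscous. Smooth curves don't rule this out, and the lack of a trend argues against simple stock ageing.

I'd tackle these in order:

1. Standardize the dispersion. Make a fresh portion for each run, using a probe sonicator with cooling or a high shear mixer, and fix the volume, power and delay before loading. Coarse particles will still settle onto the interface, so keep the oil depth constant too.

2. Clean more thoroughly. Ethanol and water remove sunflower oil and coated carbonate poorly. Use heptane, then dilute acid if the parts tolerate it, then plenty of water and ethanol. Flame the ring briefly if it's platinum/iridium.

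3. Make loading repeatable. Pipetting oil can disturb the pinning on the ring. Weigh in the water, add the oil slowly down the wall, and check that the interface is flat at the ring's edge afterwards.

4. Control the chemistry. Carbonate dissolves slightly, raising the pH and supplying calcium that forms soaps with the oil's free fatty acids. Use one batch of Florisil-treated oil and water presaturated with calcium carbonate.

5. Check the strain. Particle films can yield near 0.1%, so finish with an amplitude sweep from about 0.01%.

The quickest first check is a particle-free run after your usual rinse. An appreciable modulus points to carryover or oil impurities, and repeating it after thorough cleaning separates the two. Then do three runs with fresh dispersions. Agreement within about 20% would be respectable.

If they still scatter, form the interface with a thin layer of clean oil and add the dispersion above it. Keep all five existing results, since none is demonstrably bad.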